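Inducible gene deletion is meant to reveal what mouse sperm precursors do without a protein. If they need it to survive, however, depleted cells soon die, and a late collection mostly yields cells that escaped deletion. The defect looks mild.

Likewise, trypsin is applied to kidney tubules to reveal sodium channels awaiting activation. Current climbs within minutes and then sags, probably as channels are degraded, so waiting understates the response. In both assays, the evidence decays before a patient observer collects it.

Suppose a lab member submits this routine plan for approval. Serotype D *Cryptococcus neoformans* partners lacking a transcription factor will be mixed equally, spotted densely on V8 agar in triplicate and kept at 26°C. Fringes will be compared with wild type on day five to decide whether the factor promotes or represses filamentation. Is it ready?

Mixing is the trigger here, and day five is the delayed collection. A cross lacking a repressor can filament by about 8 hours but later have the thinner fringe, probably because its response ends sooner. The plan could therefore call a repressor an activator. Other labs report mixed results, so check each mutant, changing the place of scoring as well as the time, since edges can lose their lead.

1. Keep the spots, but also spread diluted, count-matched mixtures on moist V8-coated slides.
2. Inspect at 8–9 hours, while wild type has few or no filaments, then at 18 and 44 hours.
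3. Count filaments per microcolony in the sparse interior at 100–200×.
4. Read earlier onset with more interior filaments as loss of a repressor, whatever the fringe shows.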